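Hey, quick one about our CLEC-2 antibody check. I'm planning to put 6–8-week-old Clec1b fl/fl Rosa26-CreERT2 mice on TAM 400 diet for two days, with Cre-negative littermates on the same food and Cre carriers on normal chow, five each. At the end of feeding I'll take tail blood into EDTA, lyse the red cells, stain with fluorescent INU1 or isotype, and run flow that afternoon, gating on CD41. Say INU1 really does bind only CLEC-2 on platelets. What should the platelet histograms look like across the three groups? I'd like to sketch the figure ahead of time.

Let's trace CLEC-2 from gene to histogram. Tamoxifen must be eaten and activate Cre in megakaryocytes and their precursors. Existing message and protein must then decline before those cells shed negative platelets. Two days of feeding might give incomplete deletion, but even perfect deletion leaves us a larger problem.

Circulating platelets have no nucleus and keep the CLEC-2 they were made with. They live about four to five days, so we replace roughly 40–50% in two days, mostly from megakaryocytes that had already made the protein. EDTA and red cell lysis should leave it in place, the CD41 gate includes old and new platelets alike, and INU1 stains both.

We should therefore sketch three largely overlapping positive peaks, all well above isotype. The tamoxifen-fed Cre carriers may show a slight left shift or dim shoulder, but no clean negative peak, even with a perfectly specific antibody. For a useful negative control, we should complete a fuller induction, such as two weeks of diet, wait another week or more for turnover, and confirm recombination in marrow. Only then should that group approach isotype while both controls stay positive.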